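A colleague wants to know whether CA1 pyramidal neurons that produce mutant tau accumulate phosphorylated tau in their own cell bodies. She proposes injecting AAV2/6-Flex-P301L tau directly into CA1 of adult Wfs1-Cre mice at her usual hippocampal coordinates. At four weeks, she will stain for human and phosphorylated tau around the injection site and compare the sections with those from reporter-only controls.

This plan is sound. Relying on Wfs1-Cre becomes a problem when tau is injected into the medial entorhinal cortex to model spread. In that setting, DV −3.7 mm sends it to the dentate gyrus, and DV −3.3 is the depth that favors CA1. Here the virus goes into CA1 itself, whose pyramidal neurons express Cre, and local tau production is the goal. Entorhinal depth never enters the experiment, and she makes no claim about transfer. She should keep her coordinates, verify placement as she normally would, and proceed.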